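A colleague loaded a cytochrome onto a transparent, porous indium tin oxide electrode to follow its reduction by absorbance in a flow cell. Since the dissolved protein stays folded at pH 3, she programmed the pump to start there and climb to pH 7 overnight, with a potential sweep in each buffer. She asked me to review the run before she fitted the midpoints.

Starting in acid may have compromised every sweep. Some proteins that tolerate acid in solution are permanently inactivated by it on an electrode, apparently changing structure while still attached. She should find the limit on this oxide directly. Measure at pH 7 first, then take a fresh film to each slightly lower pH and back. Divide the final potential-driven absorbance change by the initial one, and compare with a film given identical flushes at pH 7. Fit midpoints only where the response persists and recovery matches that control, and discard unrecovered films.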